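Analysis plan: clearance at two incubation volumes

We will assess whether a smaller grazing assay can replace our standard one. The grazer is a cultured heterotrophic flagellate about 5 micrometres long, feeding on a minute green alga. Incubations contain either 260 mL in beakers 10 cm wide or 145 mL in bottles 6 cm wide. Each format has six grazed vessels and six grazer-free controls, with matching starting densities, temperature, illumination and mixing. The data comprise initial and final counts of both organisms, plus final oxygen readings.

We considered whether vessel proportions need separate treatment. They do for cladocerans such as Daphnia, which swim more slowly and clear less where water is deep relative to its width, probably because they spend longer climbing against gravity and then rest. Our grazer is a 5 micrometre cell swimming at a Reynolds number far below one, and it does not swim and rest in that way. We will therefore compare the formats directly, without adding vessels of matched proportions.

Clearance in each grazed vessel will be calculated as V × ln(Cc/Cg)/(Nt). V is the liquid volume, Cc is the mean final algal density in controls of the same format, Cg is the final grazed density, and t is duration. Because flagellates can divide during incubation, N will be their time-averaged number in the vessel.

After routine inspection of oxygen and control counts, we will estimate the difference in mean clearance with a Welch confidence interval, treating vessels as replicates. We will adopt the smaller assay if that interval falls within a tolerance set before analysis.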